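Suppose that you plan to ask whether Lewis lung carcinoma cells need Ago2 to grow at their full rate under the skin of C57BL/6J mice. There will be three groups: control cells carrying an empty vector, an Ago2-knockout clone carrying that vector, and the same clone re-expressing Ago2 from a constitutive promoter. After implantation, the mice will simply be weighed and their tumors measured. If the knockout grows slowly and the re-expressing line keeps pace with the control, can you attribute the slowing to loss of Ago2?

Yes. A clone can grow poorly because of an off-target edit or a quirk of the cell that founded it. The re-expressing line inherits those features, so recovery of growth identifies the missing Ago2 as the cause.

A rescue can mislead when it is used to argue that a drug works the way a deletion does. In this tumor model, acriflavine slows growth about as much as Ago2 deletion, loses its effect in knockout tumors and regains it upon re-expression. Even so, it lowers leukocyte numbers where deletion raises them, and only the deletion needs T and B cells to work. Findings vary among laboratories, so anyone substituting an inhibitor should first compare it with the knockout for infiltration and for growth in Rag2-deficient hosts.

Your mice receive no inhibitor. The manipulation is the deletion itself, and the conclusion concerns that same deletion, so the standard procedure applies.

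1. Confirm by immunoblot that Ago2 is absent from the knockout and restored to roughly the control level in the rescued line.
2. Harvest all three lines at similar passage and viability.
3. Assign age- and sex-matched mice to groups at random, and implant equal numbers of live cells at the same site.
4. Have someone unaware of the assignments take caliper readings two or three times a week, observing your humane endpoints.
5. Calculate volume as length × width² / 2, taking the shorter diameter as the width.
6. Compare knockout with control, rescue with knockout, and rescue with control, allowing for repeated measurements on each mouse. Give confidence intervals for the differences.

If the knockout lags and re-expression restores its growth, report that loss of Ago2 from the cancer cells slows these tumors.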